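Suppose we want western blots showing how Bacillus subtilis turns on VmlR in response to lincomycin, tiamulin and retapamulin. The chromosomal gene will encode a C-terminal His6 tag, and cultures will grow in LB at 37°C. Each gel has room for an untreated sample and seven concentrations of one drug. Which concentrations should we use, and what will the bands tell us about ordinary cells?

Each band arises from a drug inducing a protein that protects the cell against that same drug. The protein's activity matters to the signal: at a low lincomycin dose, inactive VmlR builds up more than active VmlR. The best bet is that working protein clears the stalled ribosomes that call for more of it.

So we need to know how well tagged cells are protected. For one drug, call the minimum inhibitory concentrations (MICs) of the parent, tagged strain and knockout P, T and K. Native protection is P/K, which splits into two factors:

P/K = (P/T) × (T/K).

The first is the price of tagging, and the second is the protection that survives. If P/T were constant, one drug would suffice. But it is about one for tiamulin, four for lincomycin and eight for retapamulin, although tiamulin and retapamulin are both pleuromutilins. You might suspect poorer ribosome contact, or just less protein, though neither hunch tells us why the drugs differ.

It follows that every drug needs its own three MICs. Measure them side by side in replicated twofold series running from below K to above P. A dose of P/8 sounds gentle, but when P/T is eight, it is the tagged strain's full MIC.

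Neither ratio contains a measurement of expression, so a large T/K cannot certify normal induction. Wherever K < T < P, compare vmlR transcript induction in parent and tagged cells at a few subinhibitory concentrations.

If those agree, keeping the strain is the sensible first try. Titrate each drug in it, record growth and blot at 30 minutes. Lincomycin induction peaks around 0.01T to 0.05T, where growth is almost normal. Compare any later mutant with the tagged strain, since comparison with P multiplies its apparent loss by P/T.

If T approaches K or the transcripts disagree, have a go at another tag and repeat the comparison. Otherwise, spread the seven concentrations across each drug's own induction window.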